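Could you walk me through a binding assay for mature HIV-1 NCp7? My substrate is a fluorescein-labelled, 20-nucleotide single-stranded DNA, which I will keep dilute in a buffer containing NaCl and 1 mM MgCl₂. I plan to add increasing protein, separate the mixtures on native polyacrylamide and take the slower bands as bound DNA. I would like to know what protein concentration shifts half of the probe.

Taking the slower bands as bound is correct here. NCp7 makes DNA run ahead of its free position when it compacts long, dilute single-stranded circles, thousands of nucleotides around, that are then run in agarose. Your probe has only 20 nucleotides and offers no large coil to shrink. The protein adds mass and offsets some negative charge, so a stable complex is retarded in polyacrylamide.

1. Choose the lowest probe concentration that your imager measures reliably, ideally well below the protein concentration needed for half binding. Keep it the same in every tube.
2. Make a twofold dilution series of NCp7 in your binding buffer with fresh reducing agent, running from low nanomolar to low micromolar. Use low-binding tubes and include a sample without protein.
3. Combine protein and probe, and incubate all samples for 30 minutes at one temperature. Leave a duplicate of a middle point for longer to check that binding has settled.
4. Meanwhile, pre-run an 8% native polyacrylamide gel in 0.5× TBE, keeping it cool.
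5. Add glycerol to about 5% and load gently. Put tracking dye in a spare lane so that it does not interfere with imaging.
6. Run only as long as needed to separate complex from free probe, since complexes can dissociate on the way.
7. Scan the fluorescein signal without saturating the detector, and subtract local background from each band.
8. Calculate the fraction bound as the signal in the slower bands divided by the sum of the slower and free signals. Note any material in the wells separately.
9. Repeat the series independently, then plot fraction bound against protein concentration.

A probe of this length can hold more than one NCp7, so describe the midpoint as an apparent value for your conditions. Go ahead with your plan, and report the concentration at which half the probe is retarded.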